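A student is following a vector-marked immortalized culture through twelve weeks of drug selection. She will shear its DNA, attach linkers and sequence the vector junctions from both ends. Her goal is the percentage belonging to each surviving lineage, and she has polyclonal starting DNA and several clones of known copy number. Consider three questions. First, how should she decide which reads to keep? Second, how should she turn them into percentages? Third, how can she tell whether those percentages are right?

**Answer 1.** She should judge reads by mapping quality and an intact junction, aligning with BWA-MEM and leaving out any whole-read identity requirement. A 95% BLAT requirement sounds safe, but reads from one integration are not independent tests. They cover the same DNA, and one divergent stretch can disqualify nearly all of them. The winning lineage could vanish while the rest appear to grow.

She should require the three genomic bases next to the vector to match perfectly and at least 60 bases to align. Reads overlapping repeats need high mapping quality, with the threshold set from controls. Ambiguous hits belong in their own table, because grouping them can create large false sites. Positions within about seven bases become one site, provided that widening the window barely changes the number of sites.

**Answer 2.** She should order linkers with a unique molecular identifier (UMI), such as six random bases on each side of a fixed anchor. She saves the UMI before trimming and drops reads with a faulty anchor. A site's percentage is 100 times its distinct UMIs divided by the sum for all sites.

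She should also calculate percentages from reads and shear lengths. Selection may produce a very large clone whose molecules keep repeating the same lengths, and maximum-likelihood correction does not restore the whole shortfall. A length figure far below the other two is the warning sign. For clones at 1–10%, lengths can be as good as UMIs or better.

**Answer 3.** She should run samples whose answers she knows. A four-copy clone, for example, should give four sites near 25%. She should also blend a single-copy clone into the starting DNA across 0–100%, including 50% and 75%, and choose the settings with the lowest mean squared error before applying them to every week. Each clone needs individual inspection, since most tolerate strict identity and an average can hide a loss. These failures are documented in only one line, which makes her own controls important.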